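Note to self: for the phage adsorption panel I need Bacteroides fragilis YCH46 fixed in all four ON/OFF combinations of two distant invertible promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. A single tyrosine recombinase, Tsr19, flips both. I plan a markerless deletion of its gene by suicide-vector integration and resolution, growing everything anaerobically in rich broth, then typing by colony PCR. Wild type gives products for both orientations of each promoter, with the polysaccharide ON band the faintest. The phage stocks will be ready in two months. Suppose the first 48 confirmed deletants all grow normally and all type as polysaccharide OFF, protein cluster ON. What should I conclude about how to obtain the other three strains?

All 48 deletants are polysaccharide OFF and protein cluster ON, while wild type shows both orientations at both sites. Those observations come from different kinds of sample. The wild-type reaction surveys a switching population and can amplify rare molecules, whereas each deletant preserves the state of one cell when its recombinase ran out. Four bands therefore never promised four common genotypes.

The deletants may also be less independent than their number suggests. They passed through one or a few integrant colonies, and if switching is slow, most descendants would inherit the founder's arrangement. Even with independent founders, OFF/ON may simply dominate in rich broth, which fits the faint polysaccharide ON band.

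The missing states could be lethal, but wild type carries each orientation, and normal growth of this one class says nothing about the others. A failed PCR is unlikely because the same primers detect both orientations in the parent. Another recombinase driving everything one way would need evidence I do not have. Nor is there reason to think deletion itself forces an orientation, when freezing the commonest state explains the result.

More screening looks inefficient. Zero in 48 puts the other three states together below roughly six percent if the isolates are independent, and the rarest could be far lower. Subculturing these deletants will not help, because they cannot flip. Restoring Tsr19 temporarily would reshuffle the promoters, but might just recreate the same bias. Setting the orientations directly avoids that gamble, and the deletion background should keep them fixed.

I conclude that the other strains should be built by allelic exchange in one confirmed deletant. I will invert each promoter segment separately in parallel, then invert the second in one of those products, which should fit within two months. I will sequence across both regions in each final strain and retype the cultures used for adsorption. I am fairly confident that all four will prove obtainable.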